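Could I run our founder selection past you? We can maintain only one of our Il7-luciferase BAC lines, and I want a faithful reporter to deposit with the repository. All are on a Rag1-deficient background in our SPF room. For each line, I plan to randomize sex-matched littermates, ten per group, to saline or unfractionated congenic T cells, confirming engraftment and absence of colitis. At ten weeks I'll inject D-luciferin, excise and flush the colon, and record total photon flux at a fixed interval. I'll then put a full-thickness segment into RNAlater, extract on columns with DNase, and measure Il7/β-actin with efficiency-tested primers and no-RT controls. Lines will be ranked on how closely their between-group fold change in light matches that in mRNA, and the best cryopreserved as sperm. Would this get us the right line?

Your ranking assumes that a faithful reporter must give the same fold change in both measurements, so I want to check what each one counts. Total photon flux adds up output from the whole colon. Il7 divided by β-actin describes expression relative to all the cells in one segment. Those agree only if the amount and composition of the tissue stay about the same.

T cell reconstitution could change both. Incoming lymphocytes contribute β-actin but essentially no Il7, lowering the ratio without changing the producing cells. Reconstitution can also alter epithelial turnover and mass in Rag1-deficient mice, and the epithelium is a major source of colonic IL-7. Results on this epithelial effect differ between labs. A change in epithelial cell number would move total light while largely canceling out of the ratio. Neither effect requires colitis, so your health and engraftment checks could pass. A faithful line would then show a mismatch, while one with an insertion effect might win by coincidence. Because the bias is shared across lines, it shifts the target you are ranking against.

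Other concerns look smaller to me. Excised tissue loses oxygen and ATP, but your fixed imaging interval should keep that comparable. Differences in absolute brightness from copy number mostly cancel in a fold change. DNase and no-RT controls address contaminating transgene DNA, and sperm freezing is suitable for a single BAC insertion.

I would make one change before discarding any lines, which is to rank them on luciferase mRNA against endogenous Il7 mRNA in the same RNA samples, using Il7 primers that cannot amplify the transgene's transcript. Both measurements then come from the same cells, so tissue mass and lymphocyte dilution cancel. Choose the line whose ratio stays steadiest across animals and treatments, with your planned imaging confirming usable light output. I am confident that the original comparison mixes different quantities, and moderately sure that the distortion could reorder close contenders, which is too much risk for a choice you cannot reverse.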